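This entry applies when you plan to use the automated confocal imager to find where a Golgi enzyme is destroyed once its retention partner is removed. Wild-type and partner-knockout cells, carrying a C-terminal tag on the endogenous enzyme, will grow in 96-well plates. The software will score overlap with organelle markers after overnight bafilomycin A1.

1. **Never assign the degradation site from bafilomycin wells alone.** Long exposure can leave the rescued protein in the Golgi. The basis is narrow: GNPTαβ staining, never quantified, in one LYSET-knockout line.
2. **Blot untreated cultures for the tag, with long exposures.** Small bands enriched in mutants probably reflect digestion, but cannot locate it.
3. **Isolate and blot lysosomes from both genotypes.** This can detect protein and fragments that imaging misses.
4. **Give parallel dishes and wells E64d, leupeptin and pepstatin A for 24 hours, then isolate and stain.** Digestion can make untreated lysosomes look empty despite delivery.
5. **Image Golgi and lysosomal markers, including enzyme-knockout wells.** Antibody background can lie near the Golgi.

Why does bafilomycin give Golgi signal? The cause is unknown. It might block Golgi exit, or the protein might leave and return while staining overlooks a lysosomal pool.

Score delivery if protease inhibitors reveal lysosomal staining, or if mutant lysosomes hold extra protein or fragments in either arm. Otherwise, record the route as unresolved.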